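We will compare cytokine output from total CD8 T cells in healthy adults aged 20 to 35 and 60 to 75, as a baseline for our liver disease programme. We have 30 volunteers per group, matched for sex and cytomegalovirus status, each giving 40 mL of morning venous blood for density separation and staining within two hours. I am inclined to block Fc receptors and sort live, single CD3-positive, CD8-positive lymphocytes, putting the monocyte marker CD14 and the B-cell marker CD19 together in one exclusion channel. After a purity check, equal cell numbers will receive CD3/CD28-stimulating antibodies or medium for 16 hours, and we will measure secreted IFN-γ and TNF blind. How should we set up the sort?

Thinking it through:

The exclusion channel deserves the closest look, because anything it removes is missing from what we call total CD8 T cells. Genuine CD8 T cells can acquire CD14 from myeloid cells, and in the liver these form a population with distinctive cytokine behaviour, although labs differ on how common they are there. Excluding them from a tissue sample could therefore distort the result. Here, though, we are sampling healthy blood, where they are very rare. Even if they made up one cell in two hundred and secreted three times the average, we would lose only about 1.5% of the output, far less than donors differ from one another. Meanwhile, the channel removes monocytes and their conjugates with T cells, which could contribute TNF of their own.

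Staining CD3 could also matter, since we later stimulate through the same complex. Strong signalling requires cross-linking, however, and soluble antibody provides little of that with Fc receptors blocked. Any partial masking of CD3 applies to both age groups, and the medium wells will reveal secretion provoked by handling. Neither effect is likely to manufacture an age difference.

Then there is the changing mixture of cells. Older adults have fewer naive and proportionally more memory CD8 cells, which release much more IFN-γ within 16 hours. Equal cell numbers could thus give different outputs even if each subset behaved identically at both ages. That would complicate a claim about ageing within a subset, but our question concerns the total population, so its composition is part of the answer. Cytomegalovirus, a major separate influence on that mixture, is already matched.

Yield looks comfortable too. At roughly a million mononuclear cells per millilitre, 40 mL gives 40 million. If only 5% are CD8 T cells and we recover half, we still have a million, enough for replicate wells in both conditions.

We can confidently go ahead as planned, blocking Fc receptors and sorting live, single lymphocytes that are negative for CD14 and CD19 and positive for CD3 and CD8.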